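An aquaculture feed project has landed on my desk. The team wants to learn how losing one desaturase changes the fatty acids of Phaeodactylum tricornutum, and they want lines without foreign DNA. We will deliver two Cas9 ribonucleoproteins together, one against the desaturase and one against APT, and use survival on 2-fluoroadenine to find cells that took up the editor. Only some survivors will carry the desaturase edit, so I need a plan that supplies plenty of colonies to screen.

The choice I most need to get right is putting adenine in the selection plates. My instinct says to omit it: it injures wild-type cells, it might compete with the drug, and cells without APT have lost the enzyme for using it. In practice it brings substantially more knockouts through while the drug remains selective. Why it does so is unresolved.

First, I will give the electroporated cells about two days without selection, so that the APT protein they already contain can dwindle. A sample given Cas9 but no guides will get identical handling.

Second, I will make half-salinity L1 agar containing 1.53 mg/L 2-fluoroadenine and 5 mg/L adenine free base, which come to 10 µM and 37 µM respectively.

Third, because the advantage rests on slim direct evidence, I will share my opening transformation equally between that agar and a batch lacking only the adenine. The guideless sample goes on both and should form no colonies. I will assess viability on plain medium, where adenine cannot depress the count.

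Fourth, I will plate all of the material, at several densities, to find one that gives distinct colonies without a background film. There is no episome in this project, so I need no antibiotic plates.

Fifth, I will wait a minimum of two weeks, restreak the survivors and genotype both copies of APT. I must sequence both desaturase alleles as well, since resistance only reports the loss of APT function.

Finally, I will score each medium as yield = colonies × fraction confirmed as edited ÷ cells plated. That figure, rather than the health of the parent strain on adenine, is how I will judge the recipe.

The adenine dose and rest period are working values that I may need to adjust. Our wild-type cultures will stay unsupplemented, and I will not presume that this carries over to the team's other feed algae or to other markers.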